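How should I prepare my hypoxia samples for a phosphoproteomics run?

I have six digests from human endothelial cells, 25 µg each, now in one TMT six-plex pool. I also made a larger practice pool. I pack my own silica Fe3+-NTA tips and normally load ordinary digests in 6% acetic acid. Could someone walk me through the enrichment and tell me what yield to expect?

Change your loading buffer to 0.5% acetic acid. Once labeled with TMT, phosphopeptides are prone to ending up in the flow-through at your usual concentration. Less competition from the acid may explain why dilution helps, although that is unproven.

1. Bring 250 µL of glacial acetic acid to 50 mL with water. Leave out acetonitrile, and check that the pH is close to 3.0.
2. Equilibrate an iron-charged tip with this solution.
3. Dissolve a desalted portion of your practice pool in the same solution and load it, collecting everything that comes through.
4. Wash with 1% trifluoroacetic acid in 80% acetonitrile, followed by 0.5% acetic acid, and save both washes. This supplies the stringency after binding has occurred.
5. Elute with 200 mM ammonium dihydrogen phosphate, then desalt.
6. Process an equal portion using your old loading buffer. Compare phosphopeptide numbers, specificity and the precursor areas of peptides found in both.
7. For each tip, dry and desalt the saved liquids, then enrich them again using the 0.5% buffer.
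8. Calculate E/(E+F) for each peptide, where E is its area in the first eluate and F is its area in the second.

That fraction overstates recovery because anything that fails to bind twice goes uncounted. For an absolute figure, divide the signal of TMT-labeled standards spiked before enrichment by that of equal amounts spiked afterward.

There is no universal yield to quote, and your unlabeled yield is probably too high. A very pure eluate can still be missing much of the sample. Sensible reporter ratios offer no reassurance either, because a peptide is lost from every channel at once.

Support for this recipe is limited to setups like yours, and 0.5% may not be the optimum. Test separately if you move to TMTpro or another resin. TiO2 also loses labeled phosphopeptides, but this recipe should not be copied onto it.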